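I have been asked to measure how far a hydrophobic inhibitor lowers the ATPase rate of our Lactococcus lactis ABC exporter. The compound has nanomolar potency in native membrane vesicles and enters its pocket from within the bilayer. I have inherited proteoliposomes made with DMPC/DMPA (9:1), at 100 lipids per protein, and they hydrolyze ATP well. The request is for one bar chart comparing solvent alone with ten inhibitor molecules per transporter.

Inhibition by a compound that travels through the bilayer depends on the lipids as well as the protein. In DMPC/DMPA I might need roughly 30 times the dose that works in native-like lipids, possibly because the compound penetrates poorly. I should therefore expect two bars of nearly equal height, however healthy the enzyme is.

I will prepare a second batch in lipids resembling the lactococcal membrane, also at 100 lipids per protein. Both batches get a titration from equimolar to at least 300-fold inhibitor, an hour of preincubation at room temperature, and their own solvent controls. Ending at 100-fold could miss the response.

The maximum membrane mole fraction is R/(R + L), with R inhibitors and L lipids per protein. That gives 9% at tenfold and 75% at 300-fold, where I could simply be wrecking the bilayer. I will favor whichever mixture responds at a low dose while keeping its basal rate.

The factor of 30 rests on thin evidence, so my two curves will have to show whether it applies here.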